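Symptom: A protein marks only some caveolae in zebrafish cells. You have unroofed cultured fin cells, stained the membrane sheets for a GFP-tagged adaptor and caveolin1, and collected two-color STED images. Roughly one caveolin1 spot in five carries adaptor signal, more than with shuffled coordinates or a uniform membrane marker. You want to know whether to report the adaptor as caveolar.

Possible cause: Caveolae often border clathrin coats, so a clathrin protein can produce as much overlap as a true subset partner. Neither control preserves that adjacency.

Remedy: Stain clathrin as a third color on the same sheets. Score each caveola for above-background adaptor within about 75 nm of its center, then separate caveolae near and far from clathrin. Try several cutoffs around 100–150 nm from the coat edge, since this split is unvalidated. Report caveolar localization only if distant caveolae retain signal above chance and above dynamin2, a clathrin-associated reference imaged in parallel.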